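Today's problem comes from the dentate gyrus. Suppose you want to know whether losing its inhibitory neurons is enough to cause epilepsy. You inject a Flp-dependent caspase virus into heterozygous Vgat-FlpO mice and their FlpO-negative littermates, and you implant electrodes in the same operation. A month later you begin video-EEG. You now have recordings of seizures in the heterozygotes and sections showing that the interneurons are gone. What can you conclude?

You can report that the mice seized, but you cannot say why. Every mouse that lost cells also carries an insertion in the gene that loads GABA into vesicles. These heterozygotes can seize after injection and implantation without any ablation, and in a susceptible colony that could be half of them or more. The evidence is thin, and we don't know whether the insertion, surgical injury or a colony mutation is responsible. Your sections cannot settle that.

So randomize carriers to caspase or control virus, with identical surgery. You also want a baseline, which caspase injected at implantation denies you. Use an ablation you can trigger later, allow two weeks of recovery, and record continuously for at least a week before triggering it.

Keep recording for four weeks, and analyze each week separately. The clearest effect may come in the first, while later rates can resemble those of unablated carriers. Your estimate is the mean change in seizure frequency in ablated carriers minus that in control carriers. If they seized beforehand, you can claim at most that ablation worsened epilepsy.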